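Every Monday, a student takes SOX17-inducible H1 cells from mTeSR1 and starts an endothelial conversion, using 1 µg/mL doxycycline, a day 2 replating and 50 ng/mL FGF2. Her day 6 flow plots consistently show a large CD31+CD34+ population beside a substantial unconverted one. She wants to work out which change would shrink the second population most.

Conversion requires both a sufficient stimulus and responsive cells. Her doses already suffice, so increasing them should achieve little. That leaves responsiveness, which the preceding growth medium influences. She should therefore passage the cells about three times in albumin-free E8, then induce exactly as before. This may lift purity from somewhat over half to roughly nine-tenths. The mechanism is unknown and the evidence is limited to one line, so she should also convert mTeSR1 cells in parallel, harvest both on day 6 and compare their CD31+CD34+ fractions.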